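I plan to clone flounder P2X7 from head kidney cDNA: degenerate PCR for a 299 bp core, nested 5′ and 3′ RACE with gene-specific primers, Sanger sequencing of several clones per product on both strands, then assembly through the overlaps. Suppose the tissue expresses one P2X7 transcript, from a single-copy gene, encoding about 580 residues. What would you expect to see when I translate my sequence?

Let's imagine that we end up with clean reads and perfect overlaps but the wrong protein, and work backwards.

Our last step was assembly, and we never saw the whole sequence on one molecule. Could we have joined different transcripts? That requires a second template nearly identical across the overlaps. We have one transcript from one gene, and other P2X family members should differ enough for nested primers and overlap comparison to exclude them. We might mix two alleles, but that would probably affect only a few residues.

Before that came PCR, whose errors read perfectly well on both strands. To enter our consensus, however, an error must dominate the clones, which generally means arising very early from very few templates. That is unlikely here. We should take the sequence under the degenerate primers from the RACE reads, since those primers can impose their own bases.

Earlier still, reverse transcription could have stopped short of the 5′ end. It would have to miss the start codon to matter, and alignment would reveal the missing N-terminus, so this is unlikely to mislead us.

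We should therefore see one continuous open reading frame of about 1,740 bases, encoding roughly 580 residues and flanked by untranslated regions. The protein should have a short cytoplasmic N-terminus, two transmembrane segments, an extracellular loop with ten conserved cysteines and the ATP-binding lysines, and the long C-terminal tail typical of P2X7. It should most closely resemble other fish P2X7 proteins and match the real one, barring minor allelic differences.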